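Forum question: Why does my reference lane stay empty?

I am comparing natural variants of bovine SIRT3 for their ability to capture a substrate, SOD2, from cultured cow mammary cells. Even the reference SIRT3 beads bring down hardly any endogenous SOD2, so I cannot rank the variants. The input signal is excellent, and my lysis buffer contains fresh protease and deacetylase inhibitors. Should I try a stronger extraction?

Best answer: Change the culture step first. Your SOD2 may have lost its acetyl groups inside the cells, and SIRT3 may bind that form poorly. Neither harsher extraction nor buffer inhibitors can replace them, and a total SOD2 blot won't reveal their absence.

Grow cells with 10 mM nicotinamide for 24 hours before collecting them, keeping vehicle controls. Test both lysates on reference beads, normalizing each to its own input. This is not established for every pair, so verify increased SOD2 acetylation and healthy cells before ranking variants.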